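Pooled gene editing aims to find which changes an essential bacterial enzyme tolerates. Sequence too soon, and harmful variants are still there, probably sustained by surplus enzyme capacity. The libraries must grow until losses level off, because being present before a challenge has taken effect is weak evidence of surviving it.

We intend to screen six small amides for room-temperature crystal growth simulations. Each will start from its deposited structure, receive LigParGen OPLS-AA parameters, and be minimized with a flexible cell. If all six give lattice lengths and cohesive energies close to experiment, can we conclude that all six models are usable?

Minimized lattices are our freshly edited cells, and thermal motion supplies the generations of growth. Six passes could therefore be an overcount. Waiting alone may not suffice here, since simulated solids can become trapped.

LigParGen's calculated charges make it effectively distinct from tabulated OPLS-AA. Its urea can satisfy both criteria yet collapses into a dense amorphous solid, probably because those charges are excessive. For our amides this is only a suspicion, to be settled as follows.

1. Compare generated and tabulated charges, and run both models.
2. Simulate roughly 5 × 5 × 5 cells for at least 10 ns at 300 K and 1 bar, scaling axes separately.
3. Repeat warmer, and from another polymorph where available.
4. Advance to energy and solution tests only with models that retain the experimental packing at 300 K.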